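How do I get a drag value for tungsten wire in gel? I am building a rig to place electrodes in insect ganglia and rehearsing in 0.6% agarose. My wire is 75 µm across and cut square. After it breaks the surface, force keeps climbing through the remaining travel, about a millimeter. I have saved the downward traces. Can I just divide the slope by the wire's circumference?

That only works if sidewall friction causes the rise. A square end can produce conical cracks and squeeze the gel beneath it, giving a slope tens of times that of a sharp, thin tip cutting a straight crack. Your calculation would count all that as drag.

Look at the crack first. Film with DiI (2 mg/mL in ethanol), which stains cracks after a few seconds. Branching cones and a tip lagging well behind the drive point to compression.

Next, save the upward traces too, because substantial pullout force suggests friction or adhesion. You can also lubricate the wire, which can lower peak force severalfold, but film that condition in case the crack changes.

For each run, divide the slope after puncture by the slope before it. Ratios under about 0.3 suggest straight cracking, though that cutoff comes from short polyimide insertions and friction also raises the ratio. Average only runs sharing a mode.

Evidence for tungsten is preliminary and findings vary among labs, so verify this with your wire before assuming anything about ganglia.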